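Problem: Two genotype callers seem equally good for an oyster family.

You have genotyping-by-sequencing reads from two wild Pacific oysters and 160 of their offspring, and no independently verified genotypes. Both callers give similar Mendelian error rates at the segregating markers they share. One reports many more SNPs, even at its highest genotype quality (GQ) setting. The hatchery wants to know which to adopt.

Sort each caller's entire output into cross types by observed heterozygosity (Ho) and minor allele frequency (MAF), then count errors separately.

- Below Ho 0.2 (AA×AA), count calls carrying the minor allele.
- At Ho 0.2–0.8 with MAF ≤0.37 (AA×Aa), count minor-allele homozygotes and inconsistent parents.
- At Ho 0.2–0.8 with higher MAF (Aa×Aa), count homozygous parents.
- Above Ho 0.8 (AA×aa), count homozygous offspring and heterozygous parents.

Vary GQ and compare at matched call totals in the middle classes. Watch AA×AA most closely. Overcalled heterozygotes create spurious SNPs there even at maximum GQ, and shared segregating markers exclude those sites.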